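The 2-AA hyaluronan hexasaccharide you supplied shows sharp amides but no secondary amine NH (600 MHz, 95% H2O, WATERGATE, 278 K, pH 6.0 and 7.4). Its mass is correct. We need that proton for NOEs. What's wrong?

Most likely nothing is wrong with the compound, and your pH is too low. The amine proton probably exchanges with water through protonation even near neutrality, so it broadens away despite its hydrogen bond to the neighboring carboxylate, while the amides stay sharp.

I would first remove any phosphate, Tris or other buffer, since these catalyze exchange. Stay at 278 K and record quick 1D spectra up to about pH 10, in small steps above 8.5. Expect the best window around 9 to 9.5, though it may shift with conditions. The ring-opened GlcNAc amide tolerates more base than generic exchange rates suggest, so follow both linker NH signals and run the NOESY where the weaker is best. Check that the CH proton and carbon shifts match those at pH 6, or your restraints may describe only an alkaline conformation.

Water suppression may also be costing you signal. Try a jump-return or flip-back sequence with no presaturation, with excitation centered near 8 ppm. This is the quickest check on your existing sample.

The NH could also lie under the aromatic or amide signals. Look for a TOCSY cross peak from the linker methylene, and confirm that it disappears in D2O.

If it remains invisible, add 10 to 20% acetone-d6 and cool to about 268 K. DMSO-d6 is more likely to reveal it, solubility permitting, but may alter the conformation. For aqueous restraints, fall back on NOEs from the linker methylene and aromatic protons.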